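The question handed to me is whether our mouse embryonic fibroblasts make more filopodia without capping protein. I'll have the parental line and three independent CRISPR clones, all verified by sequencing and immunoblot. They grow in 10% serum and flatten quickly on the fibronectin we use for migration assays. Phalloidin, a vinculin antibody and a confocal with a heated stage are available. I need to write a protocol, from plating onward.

Leftover protein would be anyone's first worry, but the sequencing and blots have dealt with it.

The quick flattening matters more. I'm trying to read an internal push from an outward shape, and that shape also reflects whatever resists the push. Strong attachment can cancel a gain in protrusion. Higher membrane tension is probably responsible, though I shouldn't write as if that had been measured.

Borrowing the migration coating would put my cells in just that position. All three clones could agree in showing no increase, and their agreement would make a false negative very convincing.

The protocol must therefore span weak and strong adhesion. Knockout fibroblasts that bristle with filopodia on bare glass or poly-L-lysine can look negative on fibronectin, where they build extra stress fibers and focal adhesions.

My main conditions will be uncoated glass and poly-L-lysine, provisionally 0.01% for 30 minutes with water rinses. Fibronectin, at 20 µg/mL for an hour, will be the comparison. All four lines go sparsely onto each, in the same serum. From a pilot at 3, 6 and 18 hours, I'll pick the earliest time with everything attached and parental spreading steady. Then I'll fix gently for 20 minutes in warm 4% paraformaldehyde, stain actin and vinculin, and count from projected stacks, using movies to rule out retraction fibers. I'll report knockout minus parental separately for each surface.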